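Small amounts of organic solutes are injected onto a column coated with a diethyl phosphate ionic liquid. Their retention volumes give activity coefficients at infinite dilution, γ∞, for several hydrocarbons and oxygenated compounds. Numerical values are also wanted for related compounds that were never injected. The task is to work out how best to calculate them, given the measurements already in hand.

Begin with what retention measures. At a given vapor pressure, a solute that is poorly accommodated by the liquid elutes earlier and has a larger γ∞. Thermodynamically, ln γ∞ = Δμ/RT, where Δμ is its excess chemical potential at infinite dilution.

The experiment counts each ion pair once. For n moles of trace solute in N moles of salt, its mole fraction is n/N. A calculation with separate ions uses n/(2N). Because the activity xγ must agree, halve that calculation's γ∞ unless the program has done so.

Now suppose COSMO-RS makes an error δ in Δμ. It follows that

e = ln(predicted/measured) = δ/RT.

Thus e is the natural residual. Percentage errors would favor low predictions, which can never miss by more than 100%. Ranking also fails as a test, because a shared δ leaves the order intact.

Next, δ contains errors from both the quantum chemistry and the fitted interaction model. Refining the former need not shrink their sum. Similar solutes have similar interactions, so each computational level can carry its own bias for each family.

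The directions of these biases cannot be derived from this argument. For hydrocarbons in diethyl phosphates, expect inexpensive BP-SVP-AM1 to be nearest but low, and BP-TZVP to be further below. BP-TZVPD-FINE tends to overshoot alkanes by an order of magnitude while doing best for alcohols, ketones and ethers.

The procedure therefore has four steps.

1. Calculate the measured solutes at all three levels, including the cheapest, with solute and ion files matching each parametrization.
2. Convert to the ion-pair basis.
3. For each family's m points, compute the bias, Σe/m, and the root mean square, √(Σe²/m).
4. Predict that family's missing members at the level with the smallest root mean square, allowing for roughly twofold error.

The expected ordering rests on pyrrolidinium and morpholinium salts, and laboratories do not all agree. Let your own residuals confirm or overrule it.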